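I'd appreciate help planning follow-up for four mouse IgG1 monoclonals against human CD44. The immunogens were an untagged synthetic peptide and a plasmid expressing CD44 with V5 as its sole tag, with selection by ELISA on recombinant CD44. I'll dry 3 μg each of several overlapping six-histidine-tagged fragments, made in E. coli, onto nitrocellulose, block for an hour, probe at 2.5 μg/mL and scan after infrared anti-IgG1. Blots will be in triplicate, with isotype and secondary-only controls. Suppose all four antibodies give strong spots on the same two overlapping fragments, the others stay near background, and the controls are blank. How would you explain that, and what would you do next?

Two overlapping fragments lighting up together points to the sequence they share. The blank controls argue against the secondary antibody or mouse IgG1 in general sticking to those spots.

With tagged fragments, I would briefly ask whether the antibodies are seeing the six histidines. However, neither immunogen carried that tag, so the mice had no reason to respond to it, even if the screening protein was tagged. More decisively, every fragment has the tag and is spotted at the same mass. An anti-His antibody should light up the whole panel, whereas yours pick out two neighbours. The negative fragments already rule out that explanation.

Binding to dried protein from E. coli also tells you that the epitopes do not require mammalian glycosylation and are probably linear. Four antibodies landing in one region is unsurprising if the immunising peptide lies there, so compare its sequence with the overlap. They could recognise one epitope or several nearby ones, and some could be sister clones, which sequencing the variable regions would reveal.

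For finer mapping, tile the overlap with peptides of about 15 residues, offset by two or three, and extend a little into each flank. Confirm the positives by using soluble peptide to block binding to recombinant CD44, then use truncations and alanine substitutions to identify the critical residues for each antibody. Pairwise competition will show which antibodies could be used together. Flow cytometry on CD44-positive and knockout cells will tell you whether the site is accessible on the native, glycosylated protein.

All four antibodies recognise CD44 sequence within the overlap of those two fragments, and your next experiment is a peptide scan across that stretch.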